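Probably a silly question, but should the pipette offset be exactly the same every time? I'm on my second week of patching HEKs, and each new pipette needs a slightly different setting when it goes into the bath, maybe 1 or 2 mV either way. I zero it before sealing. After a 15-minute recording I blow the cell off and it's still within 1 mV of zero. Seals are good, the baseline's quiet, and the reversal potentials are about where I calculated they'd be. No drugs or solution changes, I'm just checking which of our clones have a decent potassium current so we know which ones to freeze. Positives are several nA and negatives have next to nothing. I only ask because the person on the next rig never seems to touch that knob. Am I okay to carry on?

Yes, carry on. A millivolt or two between pipettes is completely normal, because each tip is slightly different and the silver wire's potential shifts a little between fills. Zeroing each one before sealing is exactly right, and finishing within 1 mV after 15 minutes shows that your electrodes are stable. Your neighbour may simply be using the automatic offset in the software.

If you ever see it drifting by several millivolts during a recording, rechloride the wire and check the bath ground. For now, nothing this small could confuse several nA with next to nothing, so go ahead and freeze your positives.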